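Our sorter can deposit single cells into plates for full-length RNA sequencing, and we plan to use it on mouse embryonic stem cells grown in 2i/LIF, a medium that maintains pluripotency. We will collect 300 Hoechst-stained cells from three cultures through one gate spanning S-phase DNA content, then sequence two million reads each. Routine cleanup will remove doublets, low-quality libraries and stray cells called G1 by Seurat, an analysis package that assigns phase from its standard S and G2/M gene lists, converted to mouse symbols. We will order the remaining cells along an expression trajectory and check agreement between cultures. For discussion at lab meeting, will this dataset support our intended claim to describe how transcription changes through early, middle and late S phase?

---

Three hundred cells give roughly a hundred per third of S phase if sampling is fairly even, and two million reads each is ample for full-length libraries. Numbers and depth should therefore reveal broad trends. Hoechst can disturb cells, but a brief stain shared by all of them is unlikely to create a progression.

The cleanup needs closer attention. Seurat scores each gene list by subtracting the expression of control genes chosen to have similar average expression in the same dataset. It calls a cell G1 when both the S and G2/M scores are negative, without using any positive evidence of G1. The question is whether such a label should overrule a gate that has already measured S-phase DNA content. It should not, since negative scores show only that the listed genes are expressed below their roughly matched controls.

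Nothing in the design predicts how many cells are affected. It took an experiment to show that G1 can become the majority call in a pure S-phase sample, with the remaining calls concentrated near the start and end of replication. The evidence is narrow and the cause unsettled, but the cleanup could remove most of the dataset, especially middle S. All three cultures would share that distortion and still agree. Tabulating the calls by Hoechst intensity would reveal it, because real G1 contaminants should sit at the gate's lower edge.

As planned, the dataset probably cannot support the claim. Omit the Seurat exclusion, retain the other cleanup, and save each well's Hoechst value by index sorting to anchor the ordering. A broad description of all three stages is then a realistic expectation.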